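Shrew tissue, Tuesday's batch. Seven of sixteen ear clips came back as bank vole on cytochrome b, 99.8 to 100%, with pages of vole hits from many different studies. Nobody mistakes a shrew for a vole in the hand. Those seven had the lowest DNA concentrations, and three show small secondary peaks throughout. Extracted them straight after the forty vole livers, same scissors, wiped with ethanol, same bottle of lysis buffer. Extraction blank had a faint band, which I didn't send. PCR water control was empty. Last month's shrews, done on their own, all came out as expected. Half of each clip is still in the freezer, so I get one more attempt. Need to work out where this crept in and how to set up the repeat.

This is almost certainly vole DNA carried over during extraction. The band in the extraction blank and the empty PCR control point to that step, and the weakest extracts would be the easiest to swamp. The secondary peaks are probably the shrew underneath.

The scissors are my first suspect, since ethanol doesn't destroy DNA and liver leaves plenty behind. Next is the shared lysis buffer, followed by the proteinase K, pipettes and gloves. If the blank never met the scissors, they can't be the whole explanation.

Before touching the remaining clips, I'll sequence the blank's band and check whether the minor peaks match shrew. I'll also extract blanks of the old reagents, new reagents, and new buffer with the old scissors rinsed in it. A band only with the old reagents or the rinse locates a source. The new reagents need to come up clean, and a spare shrew sample needs to work, before I go ahead.

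For the repeat, I'll do shrews alone on a day with no vole work, using unopened reagents, filter tips and cleaned pipettes. Bench, racks and forceps get fresh 10% household bleach for ten minutes, then a thorough water rinse. Each clip gets a new blade, a disposable cutting surface and fresh gloves. The frozen halves were cut with the same scissors, so I'll shave off that edge and rinse them in sterile PBS, keeping a sliver back if size allows. I'll put blanks at the start, middle and end, elute in 30 to 50 µl, and sequence any blank that gives a band. The other nine can stand if their traces are clean shrew.

If vole persists, shrew-specific primers or amplicon sequencing should separate the two. Both can use Tuesday's extracts, so I have a fallback that costs no tissue. From now on, clips go before livers.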